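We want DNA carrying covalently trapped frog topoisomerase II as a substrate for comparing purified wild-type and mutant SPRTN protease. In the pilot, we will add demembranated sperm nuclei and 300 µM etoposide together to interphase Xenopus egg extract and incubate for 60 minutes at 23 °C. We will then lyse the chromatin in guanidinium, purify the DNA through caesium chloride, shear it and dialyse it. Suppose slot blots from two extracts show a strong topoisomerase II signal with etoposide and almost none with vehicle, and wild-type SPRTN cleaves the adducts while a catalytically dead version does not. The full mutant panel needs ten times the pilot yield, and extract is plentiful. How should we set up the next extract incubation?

The pilot gave an etoposide-dependent signal in two extracts, and cleavage required active SPRTN, so the material already does its job. What I need is ten times as much without changing its character.

The tempting shortcut is to add more nuclei to the same volume. Assuming a few thousand nuclei per microlitre at about 3 pg each, there is roughly 10 ng of DNA per microlitre. One adduct every ten kilobases would then amount to only a nanomolar or two, against probably hundreds of nanomolar topoisomerase and 300 µM drug. Neither should run out, so yield should follow DNA input. However, tenfold crowding would strain the supply of histones and membranes, and could alter chromatin assembly. With plentiful extract, that risk buys nothing.

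Would a longer incubation help? Cleavage complexes form and reverse over seconds to minutes, so by an hour I expect trapping to be near a steady level. Extra time would mainly give modification and repair more opportunity. The extract's own SPRTN and proteasome may already remove some adducts, but the strong signal shows that enough survive. Blocking those pathways or replication could change a substrate that already works, while guanidinium and caesium chloride should eliminate carried-over protease activity, consistent with the inactive control.

Handling is where scale could matter. Religation is fast enough that a prolonged drug-free wash could lose much of the yield before denaturation fixes the complexes. An overloaded gradient could also reduce recovery. Keeping each tube and gradient at its original load avoids both problems.

I would run twelve pilot-sized reactions, allowing a margin for losses, with the same nuclear density, 300 µM etoposide added with the nuclei, and 60 minutes at 23 °C, then pool the purified DNA. I would stagger the starts so lysis stays prompt, and compare one aliquot with pilot material for adduct signal per microgram. I am quite confident this will supply the panel.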